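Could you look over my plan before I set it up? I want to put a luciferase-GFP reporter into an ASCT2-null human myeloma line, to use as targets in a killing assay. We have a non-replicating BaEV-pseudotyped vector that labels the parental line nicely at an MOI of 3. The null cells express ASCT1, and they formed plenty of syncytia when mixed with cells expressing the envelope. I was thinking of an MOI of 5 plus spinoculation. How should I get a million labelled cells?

I would order the reporter with a VSV-G envelope. Your syncytia show fusion, which does not predict vector entry. With only human ASCT1, BaEV's effective titre can be about a thousandfold lower, and your extra vector and spin will recover only a small part of that. Myeloma cells may differ, so if you prefer your current stock, first test several doses on this clone, treating parental and double-knockout controls identically. Subtract background, then divide one million by the product of positive fraction and sort recovery. That gives the cells you must sort.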